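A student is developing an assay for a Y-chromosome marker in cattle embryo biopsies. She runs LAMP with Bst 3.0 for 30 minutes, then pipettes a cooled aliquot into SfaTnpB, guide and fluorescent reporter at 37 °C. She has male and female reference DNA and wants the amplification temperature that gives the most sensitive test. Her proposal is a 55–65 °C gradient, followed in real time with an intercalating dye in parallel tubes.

The aliquot meets SfaTnpB only after amplification and cooling, and all three answers follow from that.

Question 1. When would her gradient be too hot?

It would be too hot if this moderately heat-tolerant nuclease were present during LAMP. Such mixtures can perform best in the upper forties, below the enzyme's own limit, because a little amplicon triggers plenty of cleavage provided the nuclease stays active. Her nuclease never experiences the gradient, so she has no reason to sacrifice amplification for it.

Question 2. Can the dye guide her choice?

Yes. The temperature she is varying acts only on amplification, which is what the dye measures. She still needs negative controls, since dyes also report nonspecific products.

Question 3. How should she proceed?

She should run 55–65 °C as proposed, with replicate dilutions of male DNA, female DNA and water controls. She should choose the temperature that consistently amplifies the lowest male input within 30 minutes while the controls remain negative, then confirm those products in her 37 °C reporter reaction.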